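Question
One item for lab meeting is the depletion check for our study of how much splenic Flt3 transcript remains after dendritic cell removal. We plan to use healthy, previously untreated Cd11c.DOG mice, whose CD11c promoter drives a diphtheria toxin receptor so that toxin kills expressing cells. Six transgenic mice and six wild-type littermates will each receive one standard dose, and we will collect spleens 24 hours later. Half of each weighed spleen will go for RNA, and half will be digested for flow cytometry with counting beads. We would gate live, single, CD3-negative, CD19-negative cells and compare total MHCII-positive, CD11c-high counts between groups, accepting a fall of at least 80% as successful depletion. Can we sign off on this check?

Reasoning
The check works if a missing event in your gate means a missing cell in the spleen, so I would follow the dendritic cells from injection to cytometer. Toxin stops protein synthesis in receptor-bearing cells, and by 24 hours most conventional dendritic cells should have died and been cleared. That timing comes from my general knowledge of these models, as does the expectation that substantial repopulation takes a few days.

Could survivors slip out of the gate by lowering CD11c? This deserves thought because CD11c both directs the killing and defines the count. Strong inflammation can reduce its surface level, but these are healthy mice given a single dose, and a modest shift is unlikely to mimic an 80% loss. Any effect of the injection itself also appears in the toxin-treated littermates.

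Next, other cells arrive. Depletion can bring neutrophils and monocytes into the spleen, which would distort a percentage. You are measuring absolute numbers with beads, however, and these newcomers are mostly not both CD11c-high and MHCII-positive. Activated lymphocytes that carry CD11c are removed by your CD3 and CD19 exclusions.

The spleen is then halved and digested. Some dendritic cells will be lost, but both groups undergo the same handling, and small differences between halves cannot plausibly create a fivefold fall. Dying cells excluded by the viability gate could still be present in the RNA half, although messenger RNA decays quickly during apoptosis, so they should contribute little by then.

Finally, the RNA half retains cells that your gate never counts, including plasmacytoid dendritic cells and precursors, which I know to express Flt3 and which may be partly spared. Their transcript belongs to the remainder you set out to measure. It does not undermine a check showing that the CD11c-high population has been removed.

None of these possibilities gives a credible route to a false pass, and I am fairly confident that the comparison measures conventional dendritic cell depletion as intended. Yes, sign off on the check as written.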